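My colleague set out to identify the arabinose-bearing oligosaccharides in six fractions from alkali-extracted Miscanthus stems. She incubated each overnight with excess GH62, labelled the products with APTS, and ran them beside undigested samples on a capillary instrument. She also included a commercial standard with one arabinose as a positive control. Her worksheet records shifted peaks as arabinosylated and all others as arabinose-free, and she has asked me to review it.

The undigested controls are sound, but the entries marked arabinose-free are not yet supported. GH62 can leave an ordinary single arabinose in place if the xylose beside it holds another arabinose or a glucuronic acid. Excess enzyme and an overnight incubation do not rule this out. Her positive control shows that the enzyme is active, but its arabinose has no decorated neighbour.

The most useful addition is a GH51 digest of a fresh aliquot of every fraction, since GH51 can release these crowded residues. She should relabel peaks that respond only to GH51 as probably clustered, and those that respond to both as probably isolated. Anything resisting both remains unassigned, because its arabinose could be capped or missing. Each structure she proposes should fit the digests in its spacing as well as its linkages, and should then be confirmed by tandem mass spectrometry.

Not every laboratory sees this difference between the enzymes. I would have her run a verified fragment with adjacent arabinoses through both preparations before revising the worksheet.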